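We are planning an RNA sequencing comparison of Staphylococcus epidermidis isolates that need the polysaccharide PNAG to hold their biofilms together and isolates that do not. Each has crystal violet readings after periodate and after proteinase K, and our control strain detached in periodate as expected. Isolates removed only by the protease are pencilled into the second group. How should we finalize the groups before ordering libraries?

Detachment readings arise when a reagent breaks something that holds cells down. Periodate opens PNAG's sugar rings without directly cutting its backbone, which probably explains why some PNAG-dependent biofilms survive while a control detaches. Protease sensitivity shows only that protein is needed. Your second group could therefore contain isolates needing both, blurring the expression comparison.

Assign groups using dispersin B, which cuts PNAG (20 µg/ml, 30 minutes, 30°C). Move any isolate with clear removal relative to buffer into the first group. Some labs find no periodate resistance, so check yours by treating parallel wells.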